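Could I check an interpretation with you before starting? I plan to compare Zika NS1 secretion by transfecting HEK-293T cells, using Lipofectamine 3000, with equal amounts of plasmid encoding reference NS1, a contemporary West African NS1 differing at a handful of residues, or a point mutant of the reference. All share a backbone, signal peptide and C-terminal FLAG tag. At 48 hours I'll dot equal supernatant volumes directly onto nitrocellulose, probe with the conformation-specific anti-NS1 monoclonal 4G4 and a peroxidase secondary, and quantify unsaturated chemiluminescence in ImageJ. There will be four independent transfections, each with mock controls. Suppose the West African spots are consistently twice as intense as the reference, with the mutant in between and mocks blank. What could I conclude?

Let's follow one NS1 molecule. It enters the ER, folds, acquires glycans and dimerises, and is then retained, degraded or exported. Outside, it waits up to two days in warm medium before we put it on nitrocellulose. It meets no heat, SDS or reducing agent, so its conformational epitope should largely survive.

Next it meets 4G4, and we should ask whether the variants bind equally. To explain our result, a handful of substitutions would have to double the antibody bound per molecule. One epitope change can do that, but 4G4 recognises NS1 from flaviviruses far more divergent than these constructs. Its epitope is therefore well conserved, and unequal binding is an unlikely explanation. An anti-FLAG dot would check this cheaply.

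Now let's go back to the cell. Our molecule only gets counted if it leaves and survives, so we never see how many were made. Doubling production would give us the same spot as doubling the exported fraction. The shared backbone and signal peptide make a large synthesis difference less likely, although substitutions can still affect folding and turnover. That limits what we can say about mechanism.

We can reasonably conclude that the West African construct yields more secreted NS1 in these cells, roughly twice as much if a dilution series confirms proportional signal. If the mutant carries one of the West African residues, that residue probably accounts for part of the increase. To claim more efficient export specifically, we would also compare supernatant with lysate NS1.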